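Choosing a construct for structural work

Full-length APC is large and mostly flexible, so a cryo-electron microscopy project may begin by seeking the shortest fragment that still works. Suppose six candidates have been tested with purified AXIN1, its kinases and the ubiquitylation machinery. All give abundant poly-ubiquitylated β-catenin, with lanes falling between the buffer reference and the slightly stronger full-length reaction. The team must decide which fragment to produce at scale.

These lanes cannot yet support a choice. With its kinases fully active, AXIN1 drives extensive ubiquitylation unaided, leaving complete, partial and absent APC function only a small distance apart. Months of microscopy could be spent on a defective fragment.

Repeat the comparison with GSK3 deliberately slowed in every reaction. About 5 µM CHIR-99021, added before 5 mM ATP, with a stop at 30 minutes, is a reasonable beginning. Although familiar as a way of blocking GSK3, the compound acts only partially here. Reactions containing functional APC withstand it better, so the full-length advantage becomes roughly sixfold. Support for this particular dose is slim. Check 0 to 20 µM for the greatest separation that retains a measurable buffer signal and unspent substrate.

For each fragment, measure the poly-ubiquitylated fraction of β-catenin, subtract the buffer value, and divide by the similarly corrected full-length value. After three independent experiments, scale up the shortest fragment scoring near one. Before calling it fully functional, test it in cells, where additional factors can expose defects that purified components miss.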